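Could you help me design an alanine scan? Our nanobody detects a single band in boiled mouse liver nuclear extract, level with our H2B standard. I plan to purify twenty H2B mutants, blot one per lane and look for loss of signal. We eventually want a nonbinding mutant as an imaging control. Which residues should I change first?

Establish that H2B alone binds before choosing residues. Your band could reflect H2A and H2B reuniting on the membrane. If the nanobody needs that heterodimer, every lane of your scan will be empty, including wild type.

Repeat your blot with wild-type H2B, H2A and their equimolar mixture, matching amounts per histone. Treat H3 and H4 likewise. If only a mixture reacts, check that overlaying soluble partner restores binding to the blotted subunit, and that ELISA detects the complex but neither component. Then scan both chains within that complex, checking that the mutants still assemble.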